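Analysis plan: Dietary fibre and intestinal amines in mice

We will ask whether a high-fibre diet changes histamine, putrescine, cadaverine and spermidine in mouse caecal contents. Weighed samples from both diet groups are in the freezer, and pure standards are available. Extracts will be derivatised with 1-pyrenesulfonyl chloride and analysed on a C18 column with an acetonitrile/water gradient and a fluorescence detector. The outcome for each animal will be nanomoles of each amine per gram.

Complete reaction with this reagent yields one peak for each linear polyamine but can yield three widely separated peaks for histamine. All three are doubly labelled and show excimer fluorescence. Our histamine response will therefore be the total area of its confirmed peaks, since choosing one would reduce sensitivity and could mimic a diet effect if its share differed between groups.

Preparation will be identical throughout. We will use a few hundredfold reagent excess at about pH 9.6, staying below 10, heat at 60 °C for 15 minutes, and stop the reaction with proline. Excitation will be at 350 nm and detection near 486 nm.

Peak assignments will be fixed before any animal sample is quantified, because the splitting is not widely documented. Single-amine standards will be compared with a reagent blank from the start of the gradient to its end. A peak will qualify if it scales with concentration and has excimer emission, however small or early it is. If mass spectrometry is available, we will distinguish protonated, doubly labelled histamine near m/z 640 from singly labelled material near 376.

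We expect the last histamine peak immediately after cadaverine, where overlap would raise cadaverine and lower histamine. The gradient will be modified until their resolution reaches at least 1.5. The same set of histamine peaks will then be summed in every standard, spike and sample.

Matrix effects will be assessed for each amine by comparing slopes in spiked caecal material and pure solution, as external calibration can read severalfold low. We will not rely on an internal standard to correct this. Where slopes differ, portions will receive graded additions before extraction, and concentration will equal the intercept divided by the slope of area against amount added per gram.

Independent spikes will establish recovery, which may remain incomplete. We will report it, with injection repeatability, beside the comparison of diets.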